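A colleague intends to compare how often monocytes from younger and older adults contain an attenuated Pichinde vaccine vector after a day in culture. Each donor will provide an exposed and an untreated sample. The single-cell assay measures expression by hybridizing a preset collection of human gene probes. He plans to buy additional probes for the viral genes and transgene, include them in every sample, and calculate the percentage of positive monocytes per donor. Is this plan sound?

Most people would start by buying vector-specific reagents, just as he proposes. That purchase can be unnecessary when the libraries are made with oligo-dT 5′ chemistry, which detects arenavirus vector RNA in cultured human blood cells despite the absent poly(A) tail. In that situation, the regular kit and a reference containing the vector genes are enough to begin.

His assay works through a preset collection of human probes. A transcript with no matching probe produces no counts, however abundant it is, so adding vector genes to the reference would by itself leave him with zeros. Virus-specific probes are required.

The rest of his routine is appropriate. He should register the added probes and their targets in the analysis files, and use the untreated samples to measure nonspecific signal. Empty droplets from exposed samples will help him judge stray vector signal and place a cutoff. He can then divide positive monocytes by all monocytes for each donor, remembering that containing RNA does not establish productive infection.

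I would approve the plan and have him buy the probes.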